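Hydrogel microneedles should come out whole, but those made from Gantrez S-97, PEG and sodium carbonate leave tips in the skin after 24 hours under drug tablets rich in hydroxypropyl-β-cyclodextrin (HP-β-CD). They keep their tips under glucose tablets, and citric-acid-crosslinked PVA/PVP needles stay intact under either. Choosing a gel by dry strength and insertion depth misleads, because both gels pass those tests. Choose the hydrogel and its drug reservoir as a pair.

**What should I use with an HP-β-CD-rich tablet?**

Use PVA/PVP. Cast an aqueous blend containing, by weight, 15% PVA (85–124 kDa, 87–89% hydrolyzed), 10% PVP (58 kDa) and 1.5% citric acid. Dry it, then crosslink at 130 °C for three hours, a hotter but shorter cure than Gantrez needs. PVA/PVP swells about one-fifth as much in buffer, yet delivers at least as much olanzapine from these tablets.

Do not simply replace the cyclodextrin with glucose, which gives no detectable delivery of this poorly soluble drug.

**Why do the tips detach?**

One untested explanation is that cyclodextrin interacts with the gel and weakens it. Another is that highly swollen Gantrez simply tears on removal, with glucose protecting it by limiting swelling. Switching to PVA/PVP works either way.

**Who needs to check for tip loss, and how?**

Check any pairing not known to stay intact. Run about five arrays with the real reservoir, and five with glucose tablets, in excised skin over 37 °C buffer for the full wear time. Remove them identically, then count missing tips and embedded fragments under magnification. If tips detach under the real reservoir, switch gels, starting with PVA/PVP, and retest. If controls fail too, also examine curing, swelling and handling. Keep the pair if the reservoir dissolves and every needle emerges whole. This detects tip loss without identifying its cause.

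**How far does this hold?**

The effect is established for one Gantrez recipe in excised pig skin at 24 hours, under olanzapine tablets containing roughly 80% or more HP-β-CD. Do not assume that less cyclodextrin, other excipients, carbonate-free Gantrez, shorter wear or living skin avoid it.

**When are the usual tests enough?**

Dry tests remain right for judging penetration, and swelling in buffer suits batch checks of a validated pair. Dissolving needles are meant to stay in the skin and need no removal test. For needles that must come out whole under HP-β-CD-rich tablets, choose PVA/PVP, then optimize delivery.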